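Differences that are plain early in a process can be gone by the time we measure. Stimulate T cells through a strong receptor and a weak one, and at four hours the strong one has produced more of the activation marker CD69. By morning, both may have reached the ceiling. Two different histories end in one appearance.

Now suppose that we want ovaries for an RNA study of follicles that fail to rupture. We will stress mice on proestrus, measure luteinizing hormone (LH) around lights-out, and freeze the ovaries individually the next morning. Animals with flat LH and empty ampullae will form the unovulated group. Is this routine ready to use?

Ask which two histories could end alike here. The ampulla is our marker, and it can be empty because oocytes never arrived or because they have already left. Some stressed mice with flat evening LH have oocytes lower in the oviduct, apparently having ovulated early, for unknown reasons. Their ovaries would bring the transcripts of ruptured follicles into our supposedly unovulated group.

So these criteria cannot establish that ovulation failed. With T cells we must sample sooner, but here the evidence has merely moved, and we can follow it. Collect 16 to 17 hours after the expected LH peak, keeping both oviducts intact. If the ampullae are empty, tease open everything else, and log oocyte number and location. Admit a mouse to the unovulated group only when both oviducts prove empty throughout.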